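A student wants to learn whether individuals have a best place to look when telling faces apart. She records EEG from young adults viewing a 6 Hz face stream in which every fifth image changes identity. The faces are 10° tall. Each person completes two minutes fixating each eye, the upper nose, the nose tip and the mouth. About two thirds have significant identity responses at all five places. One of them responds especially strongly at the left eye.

**Question 1. Does anything about the display prevent her from comparing positions?**

No. Such comparisons become unreliable with faces around 3° tall, because the identity response is then so faint that most people fail somewhere and noise can pass for preference. Her faces measure 10°, comfortably beyond the roughly 6.7° at which detection stops improving. Having two thirds significant everywhere is normal for this recording length. She can proceed with the data she has.

**Question 2. How should she measure each response and test the left-eye result?**

She selects oddball harmonics from the group spectrum, ignoring any that are multiples of 6 Hz. For every person and position, she sums spectral segments centered on those harmonics and pools the occipitotemporal electrodes. About 20 neighboring bins supply the noise estimate, with the adjacent and two most extreme bins left out. Target amplitude minus noise mean is the baseline-corrected amplitude. Dividing this by the noise SD gives z, which must exceed 1.64.

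Next she finds the median of the person's five corrected amplitudes. She takes the median of their absolute distances from that value and multiplies it by 1.4826 to obtain the scaled median absolute deviation. The left eye is flagged as preferred if its amplitude exceeds the person's median by more than 2.5 times this quantity.

**Question 3. What may she conclude if the left eye passes?**

She may report it as that participant's apparent preferred position, with no need to redo the experiment at another size. As with any estimate based on five short measurements, she should record the person again to see whether the same position stands out. If it does, she has good grounds for reading it as a real individual preference.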